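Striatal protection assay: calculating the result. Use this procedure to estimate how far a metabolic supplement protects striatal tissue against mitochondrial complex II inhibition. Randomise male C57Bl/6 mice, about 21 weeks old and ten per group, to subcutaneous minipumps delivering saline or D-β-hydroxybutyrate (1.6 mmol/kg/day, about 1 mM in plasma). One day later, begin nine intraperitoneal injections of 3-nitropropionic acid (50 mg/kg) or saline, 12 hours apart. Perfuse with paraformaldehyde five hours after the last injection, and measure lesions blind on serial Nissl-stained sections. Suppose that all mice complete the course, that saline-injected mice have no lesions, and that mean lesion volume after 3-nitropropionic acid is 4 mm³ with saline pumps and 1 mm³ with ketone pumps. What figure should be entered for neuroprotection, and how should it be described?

A smaller lesion could reflect a weaker insult if the ketone kept 3-nitropropionic acid out of the brain or away from its target. Both are small monocarboxylates, so competition for transport is conceivable. However, 1 mM ketone is an ordinary fasting level, below the several millimolar or more needed to half-saturate the main barrier transporter, so competition should be slight. The inhibitor also inactivates complex II irreversibly and is given nine times, so slightly slower entry should make little difference to the accumulated inhibition. Reduced exposure is therefore an unlikely explanation for a fourfold difference, although you would need striatal succinate dehydrogenase activity to claim a specific mechanism downstream of the enzyme.

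Selective loss of badly affected mice cannot bias the comparison because all completed the course, and the saline-injected mice leave no background to subtract.

Enter 75%, calculated as 100 × (4 − 1)/4. Describe it as neuroprotection by D-β-hydroxybutyrate infusion begun one day before 3-nitropropionic acid, measured as a 75% reduction in mean Nissl-defined striatal lesion volume relative to saline pumps, five hours after the last injection. The figure refers to lesion volume at that time, rather than to the percentage of neurons permanently saved.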